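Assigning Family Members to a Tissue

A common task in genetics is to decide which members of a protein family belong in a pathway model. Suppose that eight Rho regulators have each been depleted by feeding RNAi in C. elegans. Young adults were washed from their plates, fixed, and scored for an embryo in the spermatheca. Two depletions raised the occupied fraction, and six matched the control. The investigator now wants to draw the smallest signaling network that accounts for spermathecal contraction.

Occupancy can be normal in freely crawling worms even when the same knockdown fails most transits under immobilization. Body movement may help expel embryos, although this explanation is untested. A network drawn from counts alone could therefore omit real regulators. Keep the two hits, and treat the other six as unresolved. For each, immobilize about ten live young adults and film the first ovulation until exit or for 30 minutes. Compare failures and timings with identically mounted controls, counting unfinished transits as failures. Omit a gene only if both assays look normal, and mark additions as defective under immobilization.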